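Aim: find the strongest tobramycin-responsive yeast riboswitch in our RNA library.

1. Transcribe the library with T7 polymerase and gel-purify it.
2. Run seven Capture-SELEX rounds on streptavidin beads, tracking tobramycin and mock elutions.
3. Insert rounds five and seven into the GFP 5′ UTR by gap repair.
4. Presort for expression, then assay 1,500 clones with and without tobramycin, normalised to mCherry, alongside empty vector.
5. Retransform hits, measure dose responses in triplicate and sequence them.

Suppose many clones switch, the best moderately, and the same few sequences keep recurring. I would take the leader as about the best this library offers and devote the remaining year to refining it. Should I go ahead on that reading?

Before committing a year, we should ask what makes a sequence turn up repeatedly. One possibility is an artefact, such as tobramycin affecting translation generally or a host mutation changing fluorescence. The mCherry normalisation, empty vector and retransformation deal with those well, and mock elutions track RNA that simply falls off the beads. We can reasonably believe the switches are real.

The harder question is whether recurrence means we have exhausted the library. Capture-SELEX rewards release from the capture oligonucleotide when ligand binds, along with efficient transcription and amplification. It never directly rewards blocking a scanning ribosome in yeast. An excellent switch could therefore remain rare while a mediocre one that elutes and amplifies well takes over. We should also ask whether every fold gets onto the beads at all. Loading requires a docking sequence that is free to hybridise. An aptamer that uses those bases in its own stem or binding pocket is likely to be discarded with the unbound RNA, yet it could block a ribosome very well. Rounds five and seven have both been filtered this way repeatedly, so even a much deeper screen could miss that whole class.

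We therefore cannot call the leader the library's best, though a stronger switch is not guaranteed. Before spending the year, I would return to the unselected library and run roughly ten rounds of column SELEX on immobilised tobramycin, which needs no docking. Those pools may look inactive overall because only binding is rewarded, so we should test several hundred late-round clones individually and compare any exceptional ones with the leader.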